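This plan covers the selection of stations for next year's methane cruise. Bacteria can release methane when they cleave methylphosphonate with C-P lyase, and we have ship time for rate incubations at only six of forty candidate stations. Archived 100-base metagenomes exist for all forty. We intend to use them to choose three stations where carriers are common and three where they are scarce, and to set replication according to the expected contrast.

The obvious first move is to rank stations by normalized phnJ counts. That could send the ship to the wrong places. Vetted references and gene-specific thresholds do not prevent this marker from reading some ten times higher than an essential partner, or from ordering sites in reverse. Background matches, the presumed cause, would also understate the contrast used to set replication.

We will therefore proceed as follows.

1. We will confirm that phnI, phnJ and phnM co-occur in reference genomes and count each independently.

2. We will divide each count by gene length and mean copies per carrier, then by the average length-normalized count of several universal single-copy genes.

3. We will check for partner ratios near one, matching best-hit taxa and consistent station rankings. Discordant counts will be recomputed from taxa represented in every subunit.

4. Stations will qualify as high or low only when all three genes concur, since two can share an error.

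If too few qualify, we will list all estimates and provisionally use the lower, taxonomically credible ones, after checking for gaps in their references. The rankings describe potential, and the incubations will measure activity.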